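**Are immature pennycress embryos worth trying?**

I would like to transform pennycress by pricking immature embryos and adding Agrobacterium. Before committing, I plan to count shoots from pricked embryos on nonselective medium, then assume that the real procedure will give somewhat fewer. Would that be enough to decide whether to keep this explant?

In immature Cam139 camelina embryos, pricking plus LBA4404/pSB1 inoculation more than doubles unselected shoots over pricking alone, so a discounted count undershoots. That is not established for pennycress, and most Agrobacterium methods reduce regeneration, so check the direction yourself.

Run your complete procedure beside pricked-only controls in replicate dishes, with the same Timentin and no selection. Compare shoots per starting embryo, trusting only gaps beyond the spread among dishes. Measure transgenic yield separately under selection. Keep or drop the explant on its pricked, inoculated count, whichever way the comparison goes.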